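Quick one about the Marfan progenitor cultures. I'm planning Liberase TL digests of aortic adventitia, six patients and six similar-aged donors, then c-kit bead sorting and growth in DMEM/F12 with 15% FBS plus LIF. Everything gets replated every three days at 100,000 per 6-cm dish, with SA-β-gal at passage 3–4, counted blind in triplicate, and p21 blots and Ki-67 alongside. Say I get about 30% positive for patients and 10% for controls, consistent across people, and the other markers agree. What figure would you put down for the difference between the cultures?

Following the cells from tissue to stained dish, the first place a difference could arise is expansion, since sorted primary cells may go through quite a few doublings by passage 3–4. That could contribute to the background in both groups. To manufacture a threefold gap, though, patient cells would need to have divided substantially more, for example from a much smaller founding population. Your donors are of similar age, both groups are reset to the same density on the same schedule, and slower-growing cultures accumulate fewer doublings under that regime. If Marfan cells senesce sooner under the same handling, that is a real difference between the cultures.

Cells can also be left behind at replating, because large senescent cells may detach or reattach poorly. This would affect both groups and would more probably trim the gap than create it. At the staining step, crowding can produce SA-β-gal without senescence, but you seed at roughly 5,000 cells per square centimetre, so confluence within three days is unlikely. Agreement with p21 and Ki-67 also argues against a mere staining artefact.

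I would put down a difference of about 20 percentage points in SA-β-gal-positive cells, 30% versus 10%, or roughly threefold higher in the Marfan cultures, with six people per group. Describe it as greater senescence in c-kit-selected adventitial cultures at passage 3–4, since the percentages in the original aortic wall could differ.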